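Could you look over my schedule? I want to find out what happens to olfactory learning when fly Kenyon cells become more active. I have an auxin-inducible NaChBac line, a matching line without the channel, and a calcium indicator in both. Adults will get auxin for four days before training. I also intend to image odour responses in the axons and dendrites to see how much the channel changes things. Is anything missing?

You are missing a spike count on the day of training. Despite its reputation, NaChBac strongly suppresses Kenyon cell spiking on this schedule, and learning suffers. Axonal and dendritic odour responses still look normal, because calcium entry does not require spikes. Your images would suggest that little had changed.

Feed both lines auxin for four days, then obtain somatic whole-cell recordings in vivo. From a holding potential near −60 mV, deliver one-second steps from −40 to +100 pA, increasing by 10 pA. Compare the lines' spike counts at each current. Score only the fast, narrow events, confirming these small spikes by eye and ignoring slow plateaus.

Without a patch rig, image the cell bodies and average ΔF/F across several odours and every cell, responsive or not. A reduction can reveal the deficit. A normal or larger signal cannot certify firing, since synaptic input and non-spiking calcium entry contribute too.

Book the recordings for day four, and plan around reduced spiking with residual plateaus and some remaining learning.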